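Rules learned on one kind of sample treat its quirks as universal.

Judged by the cloudiness of broth, clear agar beside a swimming Bradyrhizobium colony should contain few bacteria. It actually contains many, possibly because hazy agar hides them and some cells swim ahead of the visible colony.

Likewise, software taught to trace vessels in eyes and chick membranes can turn one thick skin vessel into a network, perhaps because its width is unfamiliar. Branch counts soar. Each rule reports the world it came from.

Exercise.

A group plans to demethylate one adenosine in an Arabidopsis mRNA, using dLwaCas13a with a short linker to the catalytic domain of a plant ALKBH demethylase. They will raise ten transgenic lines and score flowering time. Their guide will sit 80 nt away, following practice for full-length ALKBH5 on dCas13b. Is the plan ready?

Solution. The spacing was learned on another construct, so it credits the new one with the old one's reach. The full-length fusion stands where broth and the training photographs stood. If the trimmed enzyme reaches less far, normal flowering would wrongly clear the mark of any role.

There is a close precedent. The short-linked dLwaCas13a fusion to the human ALKBH5 domain needs a spacer covering the methylated base, despite preferring single-stranded RNA, and can fail from 3 nt away. That evidence is slim, and only raises a suspicion for a plant enzyme. First test three overlapping 28-nt guides, including −14 to +13, alongside flanking guides in protoplasts. Measure site methylation by SELECT, and make lines with the best.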